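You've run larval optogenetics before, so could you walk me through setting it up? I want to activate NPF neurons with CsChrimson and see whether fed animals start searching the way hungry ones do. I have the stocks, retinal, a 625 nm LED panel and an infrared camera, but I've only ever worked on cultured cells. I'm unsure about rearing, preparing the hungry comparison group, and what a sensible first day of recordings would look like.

Start by making sure you can measure a difference between fed and hungry larvae, then ask whether light reproduces it.

Cross about 20 UAS-CsChrimson virgin females to 10 NPF-GAL4 males, and cross each parent to your background strain as controls. Collect eggs for four hours on food containing 0.5 mM all-trans-retinal, mixed into cooled food from a 100 mM ethanol stock. Rear some of the experimental cross on ethanol-only food too. Keep everything in foil at 25 C and handle under dim blue light, since room light activates CsChrimson. Use third instars at about 90 to 96 hours, taken from within the food, because those climbing the walls have stopped feeding.

For the hungry group, rinse siblings and leave them for two hours on water-soaked filter paper in a lidded dish. Rinse fed animals too, but return them to their food. Stagger the start times so deprivation stays equal.

Record on plain 2% agar with infrared illumination and a long-pass filter on the camera to block the red. Borrow a power meter and start near 20 microwatts per square millimeter at the agar. Move five rinsed larvae over with a damp brush, let them settle for two minutes, then record a minute of baseline and three cycles of 30 seconds on and 90 seconds off.

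On day one, run three plates each of fed and hungry larvae without light, then three of each fed group with it. Compare speed, turn rate and head sweeps, treating plates as replicates. Larvae can startle at red light, so judge the effect against your illuminated controls.

If hungry and fed look alike, extend deprivation to four hours. If light does nothing, check for the construct's fluorescent tag in dissected brains, then try brighter or longer stimulation, as peptide effects can be slow, making sure the agar doesn't warm. A motor neuron driver such as OK371 makes a handy positive control, because obvious contraction confirms both retinal and light are working.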